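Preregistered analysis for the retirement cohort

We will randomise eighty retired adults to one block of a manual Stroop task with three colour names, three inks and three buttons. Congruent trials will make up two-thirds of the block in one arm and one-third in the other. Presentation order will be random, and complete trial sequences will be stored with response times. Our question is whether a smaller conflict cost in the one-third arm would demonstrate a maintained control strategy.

With only three words, each continually returns with a response history. In initial blocks of this task, adjusting for that history erases the difference in conflict cost, while previous-trial congruency explains only about half. Since laboratories' findings conflict, we will check our own.

Before exclusions, we will code whether each word's latest occurrence, at any distance, required the current button (+0.5) or another (−0.5). We will fit multilevel `congruency * arm` models to identical trials with and without this code. If the adjusted interaction is narrowly bounded around zero, we will not claim maintained control.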